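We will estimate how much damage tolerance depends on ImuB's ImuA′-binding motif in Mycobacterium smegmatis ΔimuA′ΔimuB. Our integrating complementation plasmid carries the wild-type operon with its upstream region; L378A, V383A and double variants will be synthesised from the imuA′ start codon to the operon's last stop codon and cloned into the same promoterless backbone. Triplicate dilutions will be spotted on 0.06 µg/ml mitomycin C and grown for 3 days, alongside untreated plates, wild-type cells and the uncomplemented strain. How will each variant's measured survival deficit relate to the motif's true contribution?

I'll go through what each strain actually receives. The mitomycin C, plates and spotting are shared, so their quirks should affect all strains similarly. The integration site and backbone are shared too. The inserts differ, though: the wild type carries the upstream region, while the variants begin at the imuA′ start codon.

That upstream DNA supplies the promoter and the LexA operator, along with any leader needed for translation. Mitomycin C does two jobs here, damaging DNA and inducing the operon through that region. In a promoterless backbone, the variants have nothing to induce. Stray transcription from the vector or chromosome might give a little protein, but it is unlikely to approach SOS-induced levels. Since the host lacks both genes, the variants will be short of ImuA′ as well as ImuB. The untreated plates won't reveal this, because neither protein is needed for ordinary growth, and the wild-type plasmid will complement normally.

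I also wonder whether the substitutions could destabilise ImuB. One or two alanines in a short motif outside the polymerase-like core are unlikely to remove most of the protein. That deserves a blot once expression is restored, but it is minor beside a missing promoter.

I therefore expect all three variants to look about as sensitive as the uncomplemented strain, whatever the motif does. The deficit will reflect loss of operon expression, overstating the motif's contribution unless it happens to be essential, and hiding differences between single and double mutants. I would make the substitutions in the existing wild-type plasmid, or synthesise them with the identical upstream region, and confirm comparable ImuB levels after mitomycin C. If the variants are already built, an unmutated insert starting at the same codon should fail to complement and expose the problem.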